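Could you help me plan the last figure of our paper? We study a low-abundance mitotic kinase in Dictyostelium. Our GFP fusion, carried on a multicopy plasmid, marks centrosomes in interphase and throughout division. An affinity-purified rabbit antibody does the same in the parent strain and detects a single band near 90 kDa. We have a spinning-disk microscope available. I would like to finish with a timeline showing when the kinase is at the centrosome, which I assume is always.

Leave the timeline open for now. Overproduction can make a brief visitor look permanent, and your antibody could also bind a structural protein near 90 kDa. Both results could thus be wrong and still match. The antibody explanation is unproven, so stain depleted cells if you can.

1. Build a knock-in, which is the decisive step. Flank mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. Transform the linearized construct and verify replacement by PCR.
2. Keep the native promoter even if the signal disappoints. Gain brightness with two flexibly linked mNeonGreen copies encoded with different codons.
3. Compare growth, development and length of mitosis with the parent.
4. Add red tubulin and film about ten slices, 0.3 µm apart, every 15 seconds in low-fluorescence medium with 2 mg/mL ascorbic acid.
5. Time each appearance and disappearance from interphase microtubule breakdown.

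Draw your figure from the healthy knock-in. Label any gaps "not detectable," since a faint pool could escape you.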